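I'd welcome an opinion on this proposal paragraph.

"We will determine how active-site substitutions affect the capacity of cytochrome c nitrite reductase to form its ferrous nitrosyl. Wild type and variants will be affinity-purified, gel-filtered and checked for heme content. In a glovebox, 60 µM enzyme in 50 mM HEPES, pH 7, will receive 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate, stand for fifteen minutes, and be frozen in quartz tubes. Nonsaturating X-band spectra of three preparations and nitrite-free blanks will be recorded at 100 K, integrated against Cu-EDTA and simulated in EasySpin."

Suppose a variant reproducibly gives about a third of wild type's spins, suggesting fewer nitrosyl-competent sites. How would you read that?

The spin count tells you how much detectable nitrosyl was present at freezing, so the question is whether every capable site would be in that state. Your heme check makes poor cofactor loading an unlikely explanation for a threefold gap, while the blanks and nonsaturating power address background and saturation. Weaker nitrite binding is possible, although affinity would have to fall into the millimolar range to matter.

The fifteen-minute wait worries me more. The nitrosyl is a catalytic intermediate, and the enzyme has abundant substrate but few electrons. At two electrons per dye, you supply four per enzyme. Forming the nitrosyl from ferric enzyme and nitrite takes two, while making ammonium takes six. The dye is a mild reductant, but ammonium formation is still thermodynamically favorable, so even very slow turnover could exhaust it. A site that then loses NO or is reoxidized would rebind nitrite with no means of rebuilding the signal.

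A variant could therefore form the nitrosyl at every site and lose most of it before freezing. Alternatively, a substitution that slows proton delivery or lowers the reduction potential could leave it still accumulating nitrosyl, or only partly converted at equilibrium. Each could reproducibly give a third of wild type's spins with every site competent.

I would read the result as lower nitrosyl occupancy under these conditions, and I am fairly confident that calling it fewer competent sites risks misleading you. Before making that claim, I would freeze a time course for both proteins, from seconds to beyond fifteen minutes, following the dye optically in parallel. I would then repeat it with the dye held reduced electrochemically. If the variant peaks early or catches up, the gap reflects kinetics or electron supply. A stable one-third plateau that is insensitive to a modestly lower potential would make your reading much more credible.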